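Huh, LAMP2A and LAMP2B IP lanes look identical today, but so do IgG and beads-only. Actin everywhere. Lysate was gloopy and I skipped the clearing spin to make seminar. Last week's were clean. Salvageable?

Probably not as an interaction experiment. Skipping the spin almost certainly left DNA and cytoskeletal debris stuck to every bead, which explains the actin and the matching controls.

If you have unboiled lysate left, kept cold or frozen, add Benzonase at about 50 U/mL with 2 mM magnesium in excess of any EDTA. Leave it on ice for 30 minutes or until it pipettes freely, spin at 16,000 to 20,000 g for 15 minutes at 4°C, and use fresh beads. Run beads-only first if antibody is scarce, and move the beads to a new tube at the last wash.

If it's all boiled, or the control stays dirty, make fresh lysate using last week's protocol. Next time, start the spin before seminar and leave the IPs rotating while you're there.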